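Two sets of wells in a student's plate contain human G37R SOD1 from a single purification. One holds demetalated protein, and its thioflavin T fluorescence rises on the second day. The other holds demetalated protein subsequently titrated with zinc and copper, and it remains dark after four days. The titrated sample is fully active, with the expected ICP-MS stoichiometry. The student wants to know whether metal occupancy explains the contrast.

Such data arise after copper meets protein in aerated buffer, where it can both fill binding sites and catalyze irreversible oxidation of free cysteines. Oxidized and unoxidized enzyme can give identical ICP-MS and activity results. Dark wells could thus reflect binding, modification or both.

Binding alone predicts unchanged thiols. Hence, react the titrated, demetalated and as-purified proteins at 0.5 mg/ml with newly dissolved 5 kDa maleimide-PEG at 3 mM, in 1% SDS at pH 7, for three hours at 37 °C. Gel shifts below the as-purified pattern reveal thiol loss.

Binding also predicts that the route of metalation is irrelevant. Hence, test titrated beside as-purified protein where the latter aggregates, such as pH 7 with 0.1 M TCEP, shaken with a Teflon bead at 37 °C.

Cells often load less copper, however, which is one reason oxidation remains an unproven cause. A third prediction helps: removing the metals again should restore aggregation.

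With thiols intact and aggregation restored, the student can credit occupancy. Otherwise, the defensible comparison is as-purified against demetalated protein, with metal contents stated.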